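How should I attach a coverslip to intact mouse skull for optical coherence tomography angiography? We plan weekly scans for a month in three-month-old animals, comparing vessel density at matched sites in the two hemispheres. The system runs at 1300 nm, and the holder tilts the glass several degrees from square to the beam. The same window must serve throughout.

People usually worry about glare from the glass, but your tilt should steer that away.

The bond is more troublesome, because it becomes a permanent optical element. A bond that cures spontaneously can capture imperfections faster than you can clear them. Here, a bubble could shadow the vessels below, lowering apparent density and creating a false asymmetry. Cyanoacrylate and methacrylate can leave such blind areas in widefield imaging, although labs' results are mixed. For your instrument, it remains a suspicion.

Try NOA61, which gives you time to correct the layer before setting it with UV. Put a little in the middle of clean, dry, untreated bone, lower the coverslip, and feed more in from the edges. Remove every bubble under magnification. Protect the eyes and cure just until solid, roughly two to five minutes at 310–330 nm, depending on a test drop. In the first few mice, inspect structural scans immediately and weekly for shadows that begin in the adhesive. A good window should have none.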